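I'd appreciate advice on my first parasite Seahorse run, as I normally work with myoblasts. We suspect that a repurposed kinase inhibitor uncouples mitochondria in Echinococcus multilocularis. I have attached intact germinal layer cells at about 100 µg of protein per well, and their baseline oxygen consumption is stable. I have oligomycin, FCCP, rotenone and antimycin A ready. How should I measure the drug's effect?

Each reading sums mitochondrial and other oxygen use, and rotenone plus antimycin A separates them only if it blocks respiration. Your cells may resist that pair while still responding to FCCP, so subtracting the remainder could erase real mitochondrial activity.

The evidence comes from one laboratory, so first test the pair against vehicle, including myoblasts. If only myoblasts respond, omit the pair and the subtraction. Give oligomycin, then drug, FCCP or DMSO, and compare each well's **(post-drug rate − pre-drug rate)/pre-drug rate**. Confirm any rise by showing depolarization with TMRE.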